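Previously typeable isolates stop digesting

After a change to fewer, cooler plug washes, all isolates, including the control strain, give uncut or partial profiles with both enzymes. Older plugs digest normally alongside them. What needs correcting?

Restore the original number and temperature of the washes. The new plugs almost certainly retain lysis reagents: proteinase K destroys restriction enzymes, detergent inactivates them, and EDTA ties up the magnesium they need. Normal digestion of the older plugs clears the enzymes, buffers and gel, and failure of the control strain points away from the isolates.

A dependable schedule is two washes in sterile water followed by four in TE (10 mM Tris, 1 mM EDTA, pH 8), each in 10 to 15 mL for 10 to 15 minutes at 50 to 55 °C with shaking. Preheat the solutions, drain completely between changes, and rinse the caps or move to clean tubes, as both hold lysis buffer. Stay near 50 °C for low melting point agarose. If the washes have to be cooler, make them longer and more numerous, for example six to eight changes of 30 to 60 minutes.

The affected plugs can probably be saved, since their DNA should be intact. Put them through the full wash schedule, cut fresh slices about 2 mm thick, and equilibrate these in restriction buffer for 15 to 30 minutes before replacing it with fresh buffer and enzyme. Adding more enzyme to poorly washed plugs seldom helps much.

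To confirm the fix before redigesting everything, run three slices of the control strain with the same enzyme mix: one from an old plug, one from a new plug as it is, and one from a new plug after rewashing. Recovery of the rewashed slice settles it.

If digestion is still partial, inactivate the remaining proteinase K with 1 mM PMSF in TE for an hour at room temperature, then wash three more times. PMSF is toxic and decays quickly in water, so add it just before use and handle it in a hood. Should that fail too, remake the plugs with fresh lysis buffer and proteinase K, checking that the lysis temperature wasn't lowered along with the washes.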